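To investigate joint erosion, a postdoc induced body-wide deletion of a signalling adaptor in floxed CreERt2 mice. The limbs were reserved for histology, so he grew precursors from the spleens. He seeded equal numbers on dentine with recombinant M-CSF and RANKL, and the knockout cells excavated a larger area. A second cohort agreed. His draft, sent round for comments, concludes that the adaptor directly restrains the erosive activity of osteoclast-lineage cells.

The measurement may be sound, but it does not support the word "directly". The two sets of cells differ both in the adaptor and in the animals they came from. Body-wide deletion may alter inflammatory signals or hormones, changing which precursors populate the spleen and how readily they respond. Recombinant cytokines do not reset those cells. The whole excess in pit area could have been acquired from the host, and a second cohort would acquire it too.

I recommend letting the cells lose the adaptor only after they have left the mouse.

1. Expand splenic macrophages from floxed CreERt2 animals and Cre-negative littermates, none of which has received tamoxifen.
2. Before adding RANKL, treat half of each culture with 4-hydroxytamoxifen and half with vehicle. Begin at 300 nM for 72 hours and adjust for recombination and survival.
3. Measure loss of the adaptor by immunoblot or genomic qPCR. A fluorescent reporter may recombine more readily than the target.
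4. Seed equally, with M-CSF alone, submaximal RANKL and full RANKL. The lower dose leaves room to detect an increase.
5. Record pit area, TRAP-positive multinucleated cells and secreted TRAP.
6. Find treated minus vehicle for each mouse. Subtract the Cre-negative mean from the Cre-positive mean, and set the confidence interval beside the original effect.

If the excess returns, he has support for an intrinsic role. If deletion is efficient and an excess of that size is excluded, action in other cells is more likely, and lineage-restricted Cre lines can locate them. Roles in earlier progenitors, or roles needing signals from the joint, would remain open.

Evidence for this carry-over is narrow and comes from marrow, so we cannot predict his result. Meanwhile, the draft should say that splenic cultures from knockout mice resorb more dentine, and that this may reflect either the adaptor's action in those cells or their previous environment.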